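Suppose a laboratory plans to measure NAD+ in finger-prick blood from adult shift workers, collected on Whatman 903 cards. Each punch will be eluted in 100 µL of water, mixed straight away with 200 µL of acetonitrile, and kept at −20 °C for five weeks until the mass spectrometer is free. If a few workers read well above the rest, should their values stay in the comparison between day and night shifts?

Follow the sample from finger to instrument. Blood contains NAD+ at a concentration C, the card and elution recover a fraction r, and storage of the eluate multiplies the result by a factor s. After allowing for dilution,

reading = C × r × s.

For untreated cards, r is about 0.75. This lowers readings relative to fresh blood and gives no reason to reject a high one.

The factor s depends on the liquid that goes into the freezer. For a Whatman 903 eluate frozen in water, it reaches roughly 1.5 to nearly 3 over a couple of months at −20 °C, and adding solvent at thawing does not bring it back. Such a reading would have to be replaced. Two volumes of acetonitrile added before freezing prevent the rise, leaving s near 1.

Here the acetonitrile fraction at freezing is 200/(100 + 200), or 67%, which meets that condition. The expression therefore reduces to reading ≈ C × r, and a high value cannot be dismissed as a gain during storage. Apply the ordinary run checks and keep those workers in the comparison.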